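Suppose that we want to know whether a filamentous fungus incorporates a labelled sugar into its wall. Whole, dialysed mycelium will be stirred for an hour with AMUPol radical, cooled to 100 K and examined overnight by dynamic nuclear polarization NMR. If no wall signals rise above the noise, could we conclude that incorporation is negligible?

Detection here depends on an additive entering dense material, and whatever it cannot reach tends to be scored as missing. In fish retinas, cells beneath leftover eye jelly stain faintly and escape counting, probably creating false gaps in cell maps.

The radical is our stain, and the tightly packed wall probably excludes it. We might therefore deny incorporation that really occurs.

Stirred mycelium can remain wholly unenhanced regardless of mixing time, while grinding gives roughly thirtyfold enhancement, on evidence from one species. Grind 5 mg for 10–15 minutes in 50 µL of 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10). Prepare uniformly labelled mycelium identically, and confirm a strong microwave on/off ratio at its 99–105 ppm wall peaks before interpreting any negative.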